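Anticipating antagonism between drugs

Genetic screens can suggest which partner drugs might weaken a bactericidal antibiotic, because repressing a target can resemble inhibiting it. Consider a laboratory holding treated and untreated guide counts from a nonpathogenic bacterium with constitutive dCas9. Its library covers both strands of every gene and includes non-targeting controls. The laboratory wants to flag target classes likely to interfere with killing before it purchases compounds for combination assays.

Partial inhibition of dosage-sensitive targets is best represented by template-strand guides, which repress mildly. Strong, coding-strand guides against ribosomal genes drop out before treatment, so conventional rankings can overlook translation inhibitors as antagonists.

For essential genes missing their strong guides, average log2(treated/untreated) frequencies using template-strand guides alone. Plot these scores by target class against non-targeting controls. A positive shift, expected for ribosomal genes, flags possible antagonism, while a flat result cannot exclude it. Evidence across species is limited and slow growth can mimic protection, so test flagged combinations by absolute colony counts.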